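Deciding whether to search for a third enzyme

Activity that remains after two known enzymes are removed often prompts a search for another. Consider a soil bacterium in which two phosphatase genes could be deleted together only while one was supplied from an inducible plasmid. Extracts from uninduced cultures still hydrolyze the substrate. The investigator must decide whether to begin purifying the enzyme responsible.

The activity could come from the uninduced plasmid, which the cells may not need despite its role in construction. Before purifying anything, passage without antibiotic or inducer and confirm drug-sensitive clones as nulls by PCR. Sequence parental, plasmid-bearing and cured strains, testing stray mutations by gene restoration and by separate disruption in the parent. Reassay activity and growth beside plasmid-free controls, omitting both additives. Activity persisting in the verified null justifies the search.

Evidence for curing is limited, so each mutant needs testing. If no reasonably healthy, suppressor-independent null emerges, use depletion and quantify the remaining phosphatase.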